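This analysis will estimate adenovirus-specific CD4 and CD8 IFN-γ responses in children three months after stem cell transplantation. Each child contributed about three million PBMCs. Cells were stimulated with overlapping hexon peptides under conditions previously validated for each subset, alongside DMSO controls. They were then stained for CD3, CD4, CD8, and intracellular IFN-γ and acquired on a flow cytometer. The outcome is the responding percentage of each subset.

An ELISPOT spot does not reveal which subset produced it, so that assay requires physical separation. With scarce blood, plating both the bead-bound and unbound cells from one anti-CD8 separation avoids losing half the sample to paired depletions. Our measurements come from flow cytometry, which identifies each cell's subset directly, so that loss does not arise. We will use conventional gating, selecting single CD3-positive lymphocytes and then CD4 and CD8 cells. For each subset, we will report the IFN-γ-positive percentage after subtracting its DMSO control.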